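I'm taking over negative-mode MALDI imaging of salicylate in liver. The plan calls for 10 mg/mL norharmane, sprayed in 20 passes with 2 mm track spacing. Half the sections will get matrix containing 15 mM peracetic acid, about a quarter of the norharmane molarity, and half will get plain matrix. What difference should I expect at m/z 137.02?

I have one generous dose, a zero, and no intermediate. That tells me little if the response has a hump, as it often does when stronger conditions encourage competing reactions or disorder. I remember this from furnace analysis of fluorine: heat creates the gallium fluoride being measured, but extra heat makes calcium suppress it, probably by taking the fluorine.

Oxidant is my version of furnace temperature, and staying below the matrix molarity doesn't put me on the rising side. With this spray, 1 mM has little effect, about 5 mM gives roughly triple the signal on liver, and 10 mM already does harm. At 15 mM I should expect dimmer images, which could get the additive dropped altogether.

Before using study tissue, I'll look closely around that small window, with 0, 2, 3.5, 5 and 7 mM over triplicate salicylate spots on untreated liver. I'll check the crystals there by polarized light, because the large, irregular ones formed with excess additive probably explain some of the loss. I want a fine, even coat and a gain beyond scatter, at the lower concentration if two perform alike.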